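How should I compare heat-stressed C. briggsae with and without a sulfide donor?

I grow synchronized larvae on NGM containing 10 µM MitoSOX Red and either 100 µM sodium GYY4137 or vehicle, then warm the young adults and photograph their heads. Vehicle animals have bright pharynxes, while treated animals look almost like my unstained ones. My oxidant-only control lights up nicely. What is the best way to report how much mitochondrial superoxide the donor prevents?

Hold off on reporting a decrease. At those concentrations, GYY4137 can quench MitoSOX in the plate, so the animals receive too little working probe and look dark whatever their superoxide level. Your unstained and oxidant-only controls cannot catch this, because neither brings donor and dye together.

The evidence for this interference is limited and qualitative, so check it without worms. Make four kinds of seeded plate: vehicle, donor, dye with vehicle, and dye with donor. Keep your usual mixing order and incubation, then compare color and fluorescence. Since unoxidized dye is dim, repeat the combinations in buffer with xanthine and xanthine oxidase to supply superoxide. Calculate:

Retained signal = (dye with donor − donor alone) / (dye with vehicle − vehicle alone).

If this falls below one by more than replicate variation, co-exposure is unreliable.

For GYY4137, repeat the experiment with treatment and staining separated. This workaround has not been validated, so pilot it first.

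1. Raise synchronized L1s to young adulthood at 20°C on donor or vehicle without dye, and apply your heat challenge.
2. Prepare identical donor-free staining plates with 10 µM MitoSOX, calculated over the whole plate volume.
3. Wash the animals three times in M9 and stain in darkness. Use the shortest time that puts vehicle animals clearly above autofluorescence, since the treatment effect may fade.
4. Clear gut dye for one hour on seeded plates with neither reagent.
5. Image at fixed settings and measure the terminal pharyngeal bulb in raw files.

Also give some control animals a brief donor exposure just before washing. They should stain like vehicle animals, although that cannot exclude interference from internalized donor. Measure membrane potential too, because depolarized mitochondria take up less dye. Treat any near-background result as suspected probe failure, and confirm a decrease with a genetically encoded mitochondrial redox sensor or another independent readout.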